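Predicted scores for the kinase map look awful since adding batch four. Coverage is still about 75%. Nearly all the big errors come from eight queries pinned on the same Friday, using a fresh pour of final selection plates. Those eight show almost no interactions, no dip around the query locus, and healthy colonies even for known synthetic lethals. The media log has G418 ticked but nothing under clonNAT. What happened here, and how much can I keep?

That pour almost certainly lacked clonNAT. Without selection for the query deletion, array single mutants grew, hiding both linkage and lethality. Confirm by streaking a G418-resistant, clonNAT-sensitive strain on a leftover plate, where growth means no effective clonNAT.

- Keep the earlier batches and any batch four queries with normal linkage dips, checking whether others used that pour.
- Remove all eight queries entirely, since rescaling or imputing can't rescue them, then redo normalization and prediction.
- Repin from the preceding selection plates, if you kept them, onto medium with 100 µg/mL clonNAT and 200 µg/mL G418. Otherwise, restart from the sporulation plates or repeat the crosses, which takes about three weeks.

Test future pours with both single-marker parents and a double-resistant control, using strains that pass your haploid selection.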